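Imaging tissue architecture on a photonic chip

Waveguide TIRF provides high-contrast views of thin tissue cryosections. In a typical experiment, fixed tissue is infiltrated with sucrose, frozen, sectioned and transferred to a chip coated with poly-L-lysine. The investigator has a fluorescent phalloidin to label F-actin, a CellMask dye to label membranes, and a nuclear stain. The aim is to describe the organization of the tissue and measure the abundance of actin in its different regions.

The image arises from an evanescent field that is strongest at the chip surface and extends about 150 nm above it. Any label lying on the waveguide therefore shines prominently, whether or not it belongs to the tissue. When phalloidin and CellMask are applied to one section, dense spots of actin label collect there and can exaggerate counts and intensities. Although it is tempting to blame sticky Atto647N, the Atto565 conjugate behaves likewise, and phalloidin alone leaves no such spots.

The essential precaution is thus to separate the stains, unless both signals are required in the very same section. Place adjacent sections on individual chips that never share liquid. Such pairs permit structural comparison but not fine colocalization.

Begin by clearing the sucrose-methylcellulose, which masks binding sites, with three PBS washes of 10 minutes each at 37 °C. Variable staining should prompt changes here first, and certain specimens do well with 20 minutes at 0 °C. Incubate one section in phalloidin diluted about 1:100 in PBS and its partner in CellMask diluted 1:2,000, for 15 minutes at room temperature. After two washes of 5 minutes, label nuclei in both with 1:500 Sytox Green for 10 minutes to provide landmarks. Wash twice again and mount.

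Membrane dyes present a second difficulty by adhering to the chip itself. Expose the membrane sample to guided light until the background beside the tissue reaches a plateau, and only then record. What remains is generally steady for upward of five minutes.

A sound actin image follows recognizable anatomy and is surrounded by clean waveguide. In older co-stained images, plausible structures may still be interpreted, while scattered dense spots should be identified as probable artifacts and excluded.

These recommendations have a narrow, qualitative basis, and the spots have not been demonstrated on glass coverslips. The informative control is phalloidin with and without CellMask, imaged identically. Spots that survive omission of CellMask have some other source. A blank chip exposed to both dyes cannot separate an effect of the pairing from one dye sticking.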